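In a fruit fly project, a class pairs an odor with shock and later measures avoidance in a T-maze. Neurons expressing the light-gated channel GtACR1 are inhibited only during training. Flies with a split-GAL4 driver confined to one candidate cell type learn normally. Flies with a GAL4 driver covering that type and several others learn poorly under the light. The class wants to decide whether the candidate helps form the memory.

Question 1. Does the split-GAL4 result exclude the candidate?

No. Parallel neurons might carry learning when only the candidate is inhibited, or the narrow driver might make too little channel. Trusting it simply because it is cleaner risks overlooking a contributing cell.

Question 2. Which experiment matters most now?

Retain the wide driver and remove the silencer from the candidate alone. In flies, a candidate-specific LexA driver with LexAop-GAL80 can block GAL4 there. Confirm with a fluorescent reporter that expression vanishes from those cells and persists elsewhere. Compare flies with and without this subtraction, trained with and without light, and test them all with the light off. Check that unlit flies learn and that odor and shock responses remain normal.

Question 3. What would recovered avoidance mean?

It would place the candidate in a circuit supporting learning, possibly with redundant partners that remain unidentified. The support for this strategy here comes from the worm neuron AIA and one odor, so the class must establish through its own rescue experiment whether these fly cells behave similarly.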